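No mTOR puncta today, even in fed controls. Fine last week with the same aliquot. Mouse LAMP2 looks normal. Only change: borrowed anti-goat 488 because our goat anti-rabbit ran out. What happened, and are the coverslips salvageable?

The borrowed secondary is almost certainly the problem. Your usual goat anti-rabbit is made in goat and recognises your rabbit mTOR primary, whereas an anti-goat recognises goat IgG, so it left the primary unlabelled. Normal LAMP2 staining fits, because that channel uses its own anti-mouse secondary.

The coverslips are probably salvageable, since the mTOR primary should still be bound. Try one fed control first:

- If it is mounted, remove any sealant and soak the slide in PBS until the coverslip floats free. Hardset mountant can take several hours or overnight, and prying will strip the cells.
- Wash three times for five minutes in PBS, then block for 30 minutes in your usual buffer. Include saponin throughout if that is how you permeabilise.
- Add a highly cross-adsorbed anti-rabbit secondary at about 1:500 for an hour at room temperature in the dark, then wash and remount.

Before choosing the colour, check the host of your anti-mouse secondary. If it was made in goat, the anti-goat 488 may have bound it, putting LAMP2 signal in the green channel and mimicking lysosomal mTOR. Your lack of puncta argues against much of this, but even a little would bias colocalisation. Goat serum in the block could also have soaked up the anti-goat or added green haze.

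The cleanest rescue is therefore donkey anti-rabbit 647, provided that channel is free. A donkey host also avoids capture by the anti-goat already on the cells. If you must use 488, first confirm that the green channel is blank over lysosomes at your normal settings.

Puncta returning in the fed control confirms the diagnosis, and you can then restain the rest together. If the signal is weak, repeat the mTOR primary overnight at 4°C and reapply the secondary. If that fails, stain fresh coverslips with a starved and refed pair as controls. I would repeat the experiment anyway before using it for publication measurements.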